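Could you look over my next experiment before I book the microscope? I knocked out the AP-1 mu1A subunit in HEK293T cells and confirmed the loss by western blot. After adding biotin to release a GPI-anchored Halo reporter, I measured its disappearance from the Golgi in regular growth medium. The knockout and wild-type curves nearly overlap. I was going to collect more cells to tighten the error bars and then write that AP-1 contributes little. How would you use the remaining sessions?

I would spend them on a nocodazole comparison, because extra cells cannot expose a defect that the readout hides. AP-1-deficient Golgi can unload cargo at normal speed through apparently unsorted tubules that require microtubules.

1. Split each genotype between vehicle and 10 µM nocodazole. Pretreat for four hours and continue during imaging, checking that stacks disperse and wild-type export persists.
2. Acquire two-hour movies with a Golgi marker covering every stack, and time arrival independently of exit.
3. Obtain τ by fitting F(t) = A·exp(−t/τ) + C after the maximum. Divide knockout τ by wild-type τ for each treatment, and repeat on separate days. A higher quotient in nocodazole suggests a bypass.
4. Reserve one vehicle session for carriers. Count tubules and see whether co-released VSVG enters the same ones as your reporter, which would suggest a sorting failure.

The AP-1 evidence is mainly from HeLa cells, and the mixing evidence is slight, so treat both as open questions here. A drug-dependent delay would demonstrate involvement in microtubule-independent export, leaving AP-1's normal share unmeasured.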